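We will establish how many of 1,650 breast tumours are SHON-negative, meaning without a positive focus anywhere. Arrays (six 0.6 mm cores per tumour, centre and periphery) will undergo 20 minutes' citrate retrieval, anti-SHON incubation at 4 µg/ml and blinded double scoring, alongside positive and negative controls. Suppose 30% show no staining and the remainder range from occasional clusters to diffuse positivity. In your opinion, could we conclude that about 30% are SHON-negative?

I start from the definition: a negative tumour has no positive focus anywhere, so I need to know how much of each tumour is actually seen. Six 0.6 mm cores total about 1.7 mm². A single section through a 2 cm tumour covers roughly 300 mm², so the cores show about half a percent of one plane.

That would usually suffice for diffuse staining or average expression. But some of these tumours show only occasional clusters, which cores can easily miss. As a rough illustration, if one in ten possible core positions contained a cluster, six independent cores would all be blank about 53% of the time. Sampling centre and periphery helps with regional differences, but does little for rare foci. If a fifth of the cohort had that pattern, around ten of the thirty percentage points would be false negatives. The sparse tumours that were detected strongly suggest that similar ones were missed.

Could the controls or the cohort size rescue this? Controls show that the stain works, and double scoring checks the reading, but neither reveals tissue left in the block. Having 1,650 tumours only makes the biased estimate precise.

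So I would not conclude that about 30% are SHON-negative. I would report that 30% had no detectable staining in six cores, and treat that as an upper bound, with the true proportion probably appreciably lower. To estimate the gap, I would stain whole sections from several blocks of a random subset of core-negative tumours, recognising that even this cannot prove absence everywhere.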